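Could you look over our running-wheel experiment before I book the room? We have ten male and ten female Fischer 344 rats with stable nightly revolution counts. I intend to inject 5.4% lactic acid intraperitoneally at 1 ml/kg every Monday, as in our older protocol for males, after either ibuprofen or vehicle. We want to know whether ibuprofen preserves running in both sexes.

Giving everyone the same solution is customary, but it could harm your females and invalidate later Mondays. In self-stimulation, 1.8% depresses Fischer 344 females about as much as 5.4% depresses males. The stronger solution can almost stop females responding, with recovery incomplete after a fortnight.

Those figures are tentative, other labs' findings vary, and running may behave differently, so test this on your wheels. Step upward from a weak solution separately by sex, keeping 5.4% away from females. Adopt strengths that reduce running comparably without abolishing it. Postpone each injection until that rat regains its original nightly count.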